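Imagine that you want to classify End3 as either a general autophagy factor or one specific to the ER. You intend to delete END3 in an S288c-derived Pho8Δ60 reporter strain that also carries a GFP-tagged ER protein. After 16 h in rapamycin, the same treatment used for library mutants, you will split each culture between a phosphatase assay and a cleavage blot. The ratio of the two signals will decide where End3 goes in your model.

That ratio means something only if the cells are alive. Newly made end3Δ cells are too damaged to analyze after that treatment, so both signals could fall and suggest a general autophagy defect. The library strain gives false comfort. It looks much healthier, although nobody has put numbers on the difference or gone beyond that one strain.

So first make two knockouts in your reporter strain and count dead cells at 3 and 16 h in 200 ng/mL rapamycin. If they die, give an End3/Pan1 double degron strain 250 μM IAA for 90 min, add rapamycin and score Atg40-Atg11 colocalization at 3 h. Run vehicle, pre-rapamycin and IAA-treated wild-type controls.

Is that certain to work? No. Joint depletion does prevent the rise in colocalization, but you must see the rise in your controls and live cells after treatment. It also reports only an early step, so it cannot supply your ratio.

If the knockouts survive, calculate the ratio as planned. If they die, use the short assay for End3/Pan1, and take the 16 h selectivity comparison to myo5Δ, claiming it for the pathway alone.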